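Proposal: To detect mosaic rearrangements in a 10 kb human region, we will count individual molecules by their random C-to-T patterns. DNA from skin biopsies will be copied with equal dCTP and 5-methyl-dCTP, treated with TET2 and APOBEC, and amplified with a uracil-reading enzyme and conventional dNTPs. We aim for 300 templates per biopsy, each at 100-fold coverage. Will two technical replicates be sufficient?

Review: The replicate calculation assumes that long molecules remain easy to copy after much of their sequence has been changed. Where recovery depends on such a step, replicates share any systematic weakness in it. Repetition measures scatter, but cannot restore molecules that never reach the detector.

In this design the vulnerable step is the final PCR, which can yield little or no full-length product from converted 10 kb templates. Both replicates could fall far below 300 patterns, and a rare rearrangement could be wrongly reported as absent.

Before settling the number, add 5-methyl-dCTP to that PCR, in addition to using it to create the patterns. For unknown reasons it can make these templates amplify efficiently, and it preserves each molecule's signature. A reasonable start is 100 µM alongside 100 µM dCTP, with the other nucleotides at 200 µM each. The size of the gain is not established, so run a conventional-dNTP control, check for full-length product, and base the replication on the distinct patterns actually recovered with the methylated mix.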